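A notch on the electrical spike is the classic signature of a noradrenaline-producing neuron. Yet many putative noradrenergic cells in the rat pons have smooth spikes. Anyone who insists on the notch discards them before checking where they lie.

Similarly, growth on 1% glycine traditionally identifies *Campylobacter fetus* as subspecies *fetus*. Some isolates of subspecies *venerealis*, which causes a notifiable cattle disease, apparently tolerate that much and go unreported. Both rules define a group by its familiar members, and so repeatedly miss the same kind of exception.

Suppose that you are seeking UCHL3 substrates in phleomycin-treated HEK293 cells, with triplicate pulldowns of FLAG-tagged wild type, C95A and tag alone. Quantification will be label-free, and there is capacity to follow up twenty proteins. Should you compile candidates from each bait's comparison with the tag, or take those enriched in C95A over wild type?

The second option makes trapping compulsory, like the notch or glycine sensitivity. Ku80 is the exception it would miss. Wild type binds it and deubiquitylates it in vitro, but C95A loses detectable binding, probably because free ubiquitin blocks the active site. A glycine cutoff can be nudged, but this enrichment runs backwards, so take the first option.

1. Blot pilot pulldowns for ubiquitin, keeping the 8–17 kDa region. Strong mutant-specific bands there suggest plugging.
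2. Test wild type and C95A separately against tag, starting at twofold enrichment and a 5% false discovery rate.
3. Keep hits from either comparison, using the bait-normalised mutant/wild-type ratio only to classify them.
4. Retain consistent wild-type-only binders as candidate substrates, and put them first among your twenty if the mutant looks plugged.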